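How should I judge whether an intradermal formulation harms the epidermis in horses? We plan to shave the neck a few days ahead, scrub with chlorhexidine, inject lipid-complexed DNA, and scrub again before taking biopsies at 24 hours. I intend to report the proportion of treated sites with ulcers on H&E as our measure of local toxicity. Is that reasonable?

Best answer: That proportion could blame the formulation for your skin preparation. Shaving plus scrubbing causes microscopic epidermal ulcers in horses without any injection. Saline sites show them even when shaved days before biopsy, however normal the skin looked beforehand.

Give each horse a saline site on the opposite side of the neck and an uninjected patch, both prepared exactly like the treated site. Score the slides blind and compare within horses. If the controls are ulcerated, matching scores do not establish epidermal safety. Report ulceration as formulation-related only where it exceeds that of the controls.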